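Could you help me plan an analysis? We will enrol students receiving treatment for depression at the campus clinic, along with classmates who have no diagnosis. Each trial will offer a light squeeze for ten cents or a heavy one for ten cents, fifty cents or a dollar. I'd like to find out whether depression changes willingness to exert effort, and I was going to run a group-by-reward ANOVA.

Keep the ANOVA, but precede it with a head count of students who pick heavy on all trials. In some grip samples, roughly a quarter of depressed patients do that, against about a third as large a share of controls. They largely explain why patients choose heavy more when it earns no more, as in your ten-cent condition. An ANOVA alone would credit that to the whole group. Findings depend on the lab, so let your counts show whether it applies on your campus.

Then fit the model to all students and again with those students left out. From each fit, extract the group difference and confidence interval at ten cents, at a dollar, and for the climb from one to the other.

Should a deficit at a dollar surface only in the second fit, describe it as a lead needing confirmation. Losing more perfect scorers from the patient side could be enough to produce it.

With only a few such students, similarly distributed, and near-identical estimates, report the counts and your original ANOVA. Failing any of those conditions, put both fits and the rates in the paper.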